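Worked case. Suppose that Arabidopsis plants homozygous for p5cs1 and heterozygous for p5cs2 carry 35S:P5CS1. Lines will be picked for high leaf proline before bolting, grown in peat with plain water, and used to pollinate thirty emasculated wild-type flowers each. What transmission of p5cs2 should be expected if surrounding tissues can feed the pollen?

The supply is certified weeks before it is needed. Any supply that lapses in such an interval gives a negative result without testing the idea.

Full rescue would give 50% transmission. However, 35S-driven P5CS can fall silent around flowering, leaving anthers as poor in proline as the mutant's. Transmission could thus stay below 1% even if the hypothesis were right, and rejecting silent lines might leave no pollen donors.

The remedy is empirical, thinly documented and unexplained: mild salt can restore floral proline without evident extra harm to pollen. Give 100 mM NaCl twice weekly from the start of flowering until crossing ends, using flowers formed under treatment. Include wild type, untransformed mutant and transgenics, each salted and unsalted, and check that salted wild-type pollen stays normal. Interpret low transmission only if three or more inflorescence samples per group put proline in salted transgenics well above salted mutants and near unstressed wild type.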